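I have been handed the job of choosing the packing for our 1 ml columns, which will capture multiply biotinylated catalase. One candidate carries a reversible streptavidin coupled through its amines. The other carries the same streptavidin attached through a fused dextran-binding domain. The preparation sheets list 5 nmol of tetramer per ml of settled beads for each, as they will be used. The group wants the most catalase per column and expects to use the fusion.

A hasty answer could credit orientation with extra capacity while overlooking a shortage of ligand. That happens when the fusion saturates its beads at a much lower molar density than chemical coupling reaches. But both my sheets say 5 nmol/ml, so there is no shortage here.

Capacity is density multiplied by targets bound per ligand, and with equal densities only the second term matters. Random coupling can block pockets, whereas oriented anchoring should leave more available. I will pack the fusion as planned, then overload one column to see how much catalase it actually holds.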